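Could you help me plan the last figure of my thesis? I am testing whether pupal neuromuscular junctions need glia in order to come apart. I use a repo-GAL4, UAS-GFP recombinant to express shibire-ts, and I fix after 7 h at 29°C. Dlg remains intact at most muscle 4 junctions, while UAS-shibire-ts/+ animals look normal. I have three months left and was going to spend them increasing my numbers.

First find out what your recombinant does without shibire. Stocks of repo-GAL4, including GFP recombinants, can arrest around half of junctions or more, which could be most of your phenotype. That estimate rests on little evidence, so you need your own.

This week, cross the recombinant to your background strain and restart both existing crosses beside it. Outcross Gliotactin-GAL4 too, to learn whether it offers a cleaner replacement.

Keep everything at 18°C, then warm the white prepupae together. At 7 h, score muscle 4 in A3 for continuous Dlg without filopodia. Keep a separate tally for HRP showing at least two distinct, linked boutons.

For the figure, show all three genotypes and report how far the experimental proportion exceeds the higher control, bootstrapping by animal for the interval.

If the recombinant alone is near zero, your comparison holds. If it is high, spend your time on a cleaner driver, since further dissections cannot widen the measurable range. Either way, rule out general developmental delay and seek agreement from a second driver.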